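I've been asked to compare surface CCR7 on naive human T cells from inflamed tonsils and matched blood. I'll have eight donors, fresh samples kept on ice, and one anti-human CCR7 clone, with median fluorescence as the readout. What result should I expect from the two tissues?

I'm reading quantity through a single site, on cells from very different surroundings. Whatever covers a site makes its owner look scarce. Some antibody fragments similarly miss intact HIV envelope assemblies, probably because adjoining subunits are in the way. Tonsil is rich in chemokines, so I suspect it could look dimmer even with equal receptor numbers.

In mice, bound CCL19 can conceal surface CCR7 from clone 4B12, though reports conflict. My clone needs its own test, so I'll load blood cells with CCL19 on ice and see whether staining drops. If so, I'll try ice-cold 0.2 M acetic acid with 0.5 M NaCl for 15–60 seconds, neutralizing immediately. I'll take the shortest exposure that restores staining without harming unloaded cells, then stain acid-washed and mock-washed aliquots of every sample.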